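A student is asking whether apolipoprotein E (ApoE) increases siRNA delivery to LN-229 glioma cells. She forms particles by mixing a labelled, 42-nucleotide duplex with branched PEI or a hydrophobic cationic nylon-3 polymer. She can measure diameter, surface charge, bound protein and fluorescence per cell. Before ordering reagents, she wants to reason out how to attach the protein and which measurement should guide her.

Add ApoE directly, omitting the polysorbate 80 precoat customary for solid nanoparticles. The reason follows from what produces each signal.

Roughly, internal fluorescence equals dose × fraction remaining deliverable in medium × entry efficiency × label brightness. Bound ApoE may raise entry efficiency. Polysorbate, however, can drive the product towards zero, possibly by breaking up electrostatic complexes in medium, though that mechanism is unproven. Diameter, charge and binding are measured in buffer and establish neither middle term. Normal particles carrying extra ApoE can therefore deliver nothing, so uptake and knockdown must govern selection.

The nitrogen-to-phosphate ratio sets the recipe: 50 pmol × 42 nucleotides × N/P 7 × 43 g/mol gives 0.63 µg PEI. Complex for 30 minutes in 10 mM HEPES, pH 7.2, then incubate with 12.5 µg/mL ApoE for one hour at room temperature. After 24 serum-free hours on cells, quench with trypan blue and compare against uncoated complexes and free siRNA.

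Without surfactant, the polymer itself must retain ApoE. Hence PEI should gain little and the hydrophobic nylon more.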